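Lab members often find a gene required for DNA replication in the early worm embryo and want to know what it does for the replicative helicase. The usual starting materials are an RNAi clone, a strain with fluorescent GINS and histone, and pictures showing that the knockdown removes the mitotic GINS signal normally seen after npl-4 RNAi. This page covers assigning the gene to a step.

1. Draw no assembly conclusion from mitosis, because depleting an activator can also remove that signal.
2. Omit npl-4 RNAi and follow the female pronucleus as meiosis II ends. Either defect delays decondensation then, making bound GINS visible against the nucleoplasm.
3. Calibrate with untreated, cdc-45 RNAi and mcm-10 deletion embryos, which represent normal initiation, failed assembly and slow activation.
4. Score GINS on the lingering condensed chromosomes, where the defects differ. Absence means failed assembly if licensing and nuclear GINS are normal. Persistence suggests failed activation, so confirm that CDC-45 accompanies it.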